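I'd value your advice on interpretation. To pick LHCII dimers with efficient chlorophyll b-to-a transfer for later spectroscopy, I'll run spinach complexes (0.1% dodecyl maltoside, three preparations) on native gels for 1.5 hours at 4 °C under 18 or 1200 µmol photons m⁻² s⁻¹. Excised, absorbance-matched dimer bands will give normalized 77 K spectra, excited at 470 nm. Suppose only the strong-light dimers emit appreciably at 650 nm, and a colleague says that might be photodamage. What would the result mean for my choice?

The obvious reading is that the strong-light dimers transfer energy from chlorophyll b to a less efficiently. Light at 470 nm preferentially excites chlorophyll b over a, and in well-coupled LHCII that energy moves so quickly that nearly all emission comes from chlorophyll a near 680 nm. Emission at 650 nm means that some chlorophyll b is failing to pass its energy on.

Your colleague could well be right about the cause, since 1.5 hours at 1200 µmol photons m⁻² s⁻¹ could damage isolated complexes. That would matter if you were claiming that the dimers have a different subunit arrangement, which these spectra cannot establish. To change your choice, however, damage would have to make a well-coupled sample merely look uncoupled. Whether chlorophyll b has been disconnected by damage or by rearrangement, the strong-light sample contains the poorly transferring pigment you want to avoid.

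The reading holds, so use the dimers prepared at 18 µmol photons m⁻² s⁻¹. You do not need to settle the cause first.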